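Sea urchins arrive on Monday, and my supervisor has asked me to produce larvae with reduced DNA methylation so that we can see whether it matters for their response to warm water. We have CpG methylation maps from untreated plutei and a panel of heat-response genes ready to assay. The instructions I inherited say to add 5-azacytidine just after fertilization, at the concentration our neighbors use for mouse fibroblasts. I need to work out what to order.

The recipe comes from mouse fibroblasts, and that worries me. In invertebrate embryos, cytidine analogs can be toxic while removing little or no methylation. I'll order GSK-3484862 to try at 5 µM and zebularine for 10, 25, 50 and 100 µM, and run both alongside azacytidine and vehicle. None is guaranteed in urchins, so I'll check three crosses by enzymatic methyl sequencing. I'll use the lowest dose that dependably demethylates and still yields gastrulated, well-patterned larvae. The measured decrease, however modest, and its spread will set my replicate number.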